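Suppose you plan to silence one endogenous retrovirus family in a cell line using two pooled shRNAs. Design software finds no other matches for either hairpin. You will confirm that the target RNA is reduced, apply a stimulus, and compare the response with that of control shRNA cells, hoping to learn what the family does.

**1. Would an altered response show that this family is responsible?**

No, it would show an effect of the shRNA treatment. In THP1 cells, there is a pool against HML-2 that looks specific by sequence yet lowers several other families. That may or may not carry over to your cells and target, so you need to look.

**2. What should you measure?**

Assay about five other expressed families by RT-qPCR, distant ones among them, starting with your validation cDNA. Compare knockdown and control in three biological replicates, resting and stimulated. The primers must not amplify your target, and controls without reverse transcriptase are needed to reveal DNA contamination. Claim specificity only for the measured families, and only when confidence intervals exclude a meaningful reduction.

**3. What if two of them go down?**

Either could contribute to the phenotype. Test each hairpin individually, and replace one that lowers them if an equally potent one does not. While they remain down, report that several families were knocked down and withhold sole credit from your target.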